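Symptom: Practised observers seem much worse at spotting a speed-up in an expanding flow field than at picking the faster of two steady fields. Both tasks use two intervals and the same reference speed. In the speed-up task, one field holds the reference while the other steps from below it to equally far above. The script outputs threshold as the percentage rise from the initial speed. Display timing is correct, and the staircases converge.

Refit using (final speed − reference)/reference, and compare this with (test speed − reference)/reference from the steady task at matched accuracy. Observers can answer by comparing how fast the two fields finish, a gap only half as large as the step. Scoring the entire rise makes unchanged sensitivity look roughly 1.4 to 2 times poorer, depending on strategy, and the script's lower denominator adds to that. Keep the entire rise as a labelled extra. Suspect a true deficit only if the refitted threshold remains reliably higher than the steady one.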